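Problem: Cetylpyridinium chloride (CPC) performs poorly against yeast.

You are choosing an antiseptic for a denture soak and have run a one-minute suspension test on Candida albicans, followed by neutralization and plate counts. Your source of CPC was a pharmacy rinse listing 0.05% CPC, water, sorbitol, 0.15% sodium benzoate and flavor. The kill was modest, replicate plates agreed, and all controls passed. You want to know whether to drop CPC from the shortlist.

The sodium benzoate on that label matters. Benzoate can weaken CPC, probably because the aromatic anion associates with the cationic surfactant and encourages micelles, leaving less free CPC to attack membranes. Your plates would agree just as well if this were happening, since every sample contained the same preservative. Keep CPC on the shortlist until you have tested it by itself.

1. Review every ingredient, putting aromatic or hydrophobic anions first. Convert amounts using mM = 10,000 × percent (w/v) / molecular weight. Sodium benzoate (144 g/mol) comes to about 10 mM, against about 1.5 mM for CPC (340 g/mol).
2. Run the decisive comparison: the rinse, pure 0.05% CPC, and that CPC with 0.15% sodium benzoate. Give any other suspect its own mixture with CPC, and include the CPC-free vehicle if possible. Keep pH, soil load, inoculum and contact time equal.
3. Neutralize at exactly one minute. For each liquid, confirm that a small yeast inoculum can be recovered from the neutralized mixture, and establish the detection limit.
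4. Calculate log10(control count / treated count), using controls handled identically. If benzoate lowers the reduction by more than replicate scatter, it is antagonizing CPC. If neither CPC treatment leaves colonies, shorten the exposure or dilute both and repeat.
5. Compare the rebuilt mixture with the rinse. A remaining difference points to another interaction or a different CPC content.

Until then, record the result under the product's name and note that it probably understates CPC alone. The loss can be on the order of a hundredfold in survivors, but the evidence comes from limited laboratory work on one virus strain, and the mechanism is less certain than the effect. Only your own comparison can show what happens with Candida, so do not adjust the existing counts.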